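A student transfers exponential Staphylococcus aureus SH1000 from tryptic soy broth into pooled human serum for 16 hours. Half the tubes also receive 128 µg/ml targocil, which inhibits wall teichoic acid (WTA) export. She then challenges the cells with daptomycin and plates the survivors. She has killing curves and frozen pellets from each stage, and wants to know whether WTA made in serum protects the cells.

Cells enter serum carrying an amount B of WTA. Without multiplying, they reach S, roughly twice B. If an inhibitor lets a fraction f of that gain through, treated cells hold I = B + f(S − B). Therefore f = (I − B)/(S − B).

Her killing curves test the hypothesis only if f is near zero. Colony counts cannot reveal f, since they stay flat either way. Neither can broth potency or pathway position: targocil at her dose can leave D-alanylated WTA elevated, for unknown reasons.

She must therefore measure B, S and I in extracts from equal cell numbers, using native electrophoresis with alcian blue for polymer and an enzymatic assay for D-alanine. She should compare targocil with separate, sublethal treatments of the first-step (TarO) inhibitors tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml. These can prevent the rise, though the evidence is narrow and her strain needs checking. Their agreement matters because tunicamycin can also inhibit peptidoglycan synthesis.

Even at f = 0, B remains, so she is testing only the added WTA.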